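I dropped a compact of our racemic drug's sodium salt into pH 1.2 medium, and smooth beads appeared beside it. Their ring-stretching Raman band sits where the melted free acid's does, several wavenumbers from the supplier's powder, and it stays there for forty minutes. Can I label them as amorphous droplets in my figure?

Matching one band to the melt is customary, but it argues only against the crystal form you measured. A different polymorph can share that position and preserve the beads' shape.

First examine wet beads, the compact's surface and any sediment separately throughout the forty minutes. Rotate them between crossed polarizers to look for birefringence, or use diffraction. Second harmonic imaging could miss your crystals, since racemates are often centrosymmetric. Use the label only for places and times with no detectable order and a whole spectrum matching the melt, including 2850–3100 cm⁻¹.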